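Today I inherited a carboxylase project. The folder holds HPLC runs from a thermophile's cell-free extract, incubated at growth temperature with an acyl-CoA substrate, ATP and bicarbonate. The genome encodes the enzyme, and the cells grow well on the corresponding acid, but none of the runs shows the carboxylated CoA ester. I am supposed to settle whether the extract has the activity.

I will look for the expected product's own free acid before anything else. In hot extract, the ester could be hydrolyzing too quickly to build up, and UV detection sees only the CoA portion. Later metabolites might never form either.

I need a time course with [¹³C]bicarbonate, dried without hot acid, silylated with MTBSTFA and read by GC-MS against a standard. For propionyl-CoA, my target would be [¹³C]methylmalonate. If label above natural abundance climbs with time and needs both ATP and substrate, I have qualitative evidence of activity.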